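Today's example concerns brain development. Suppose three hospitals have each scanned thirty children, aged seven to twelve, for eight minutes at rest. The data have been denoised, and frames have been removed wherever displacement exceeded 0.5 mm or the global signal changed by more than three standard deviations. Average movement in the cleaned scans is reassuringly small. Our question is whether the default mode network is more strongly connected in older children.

Think about what went into that reassuring average. We deleted the big movements and then measured what remained. A child who fidgeted away three minutes may now look as still as one who kept all eight, although their connectivity estimates differ in quality. If younger children lose more, we could mistake that for development.

So we run a quality control–functional connectivity analysis, or QC-FC, on data loss as well as movement. Taking one hospital at a time, correlate each connection with the children's mean displacement, their number of scrubbed frames and their proportion retained. With equal scan lengths, those last two are equivalent tests. Next, scramble which child has which value, and recompute to get a null distribution. We ask that observed and null densities have over 95% of their area in common, which is a working convention.

What if movement passes and data loss fails? Then we have failed. We reconsider denoising, exclude broken scans and extreme outliers, and repeat every check. Only after settling those choices do we examine age.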